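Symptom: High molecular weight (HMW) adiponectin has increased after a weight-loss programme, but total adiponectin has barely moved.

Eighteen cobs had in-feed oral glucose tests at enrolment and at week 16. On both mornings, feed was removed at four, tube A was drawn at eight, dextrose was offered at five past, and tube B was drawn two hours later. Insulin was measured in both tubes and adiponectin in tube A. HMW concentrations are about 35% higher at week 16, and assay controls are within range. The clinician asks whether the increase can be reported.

Check: Establish where the adiponectin samples fall relative to feeding. In horses, a dextrose meal can push the HMW form up by a fifth to a half in two hours while leaving the total much the same. This imitates an improvement when a resting enrolment sample is compared with a post-test follow-up sample.

Here, adiponectin came from tube A at both visits. That blood was collected after four hours without feed and before the dextrose was offered, so the test meal cannot have contributed.

Action: Proceed with the usual paired analysis. Subtract each cob's enrolment concentration from its week 16 concentration, plot the differences, and apply a Wilcoxon signed-rank test, or a paired t-test if the differences are approximately normal. Report the estimated change with its confidence interval, and give the total adiponectin results alongside it. Any HMW-to-total ratio can be calculated from the same tubes. No resampling or adjustment is needed.

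Describe the result as an increase over the course of the programme, and include the collection schedule in the methods.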